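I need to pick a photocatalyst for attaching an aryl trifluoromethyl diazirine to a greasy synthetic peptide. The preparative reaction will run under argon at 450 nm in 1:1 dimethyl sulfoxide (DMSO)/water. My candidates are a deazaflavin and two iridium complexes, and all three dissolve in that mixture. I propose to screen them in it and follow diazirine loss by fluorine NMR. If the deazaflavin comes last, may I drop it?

Yes, you may. A screen in 50% DMSO misleads when it stands in for a reaction in buffer: one deazaflavin activates this sort of diazirine within about five minutes in phosphate-buffered saline, whereas a quarter of an hour does not quite suffice in DMSO/water. Your preparative reaction uses the screening solvent itself. Any activity lost to that solvent, for whatever reason, will also be lost when you make the peptide conjugate, so it belongs in the ranking.

Set up each catalyst at 10 µM with 100 µM diazirine in 1:1 DMSO/water. Seal the vials, sparge with argon for 10 minutes, and illuminate for 1, 2, 5 and 15 minutes. Integrate the remaining diazirine against an internal standard and express it relative to an unlit sample. Compare the catalysts at times before they finish, because complete reactions all look alike.

Take the best two on to the peptide and keep the one that gives more labelled product. If the deazaflavin is last in your screen, drop it.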